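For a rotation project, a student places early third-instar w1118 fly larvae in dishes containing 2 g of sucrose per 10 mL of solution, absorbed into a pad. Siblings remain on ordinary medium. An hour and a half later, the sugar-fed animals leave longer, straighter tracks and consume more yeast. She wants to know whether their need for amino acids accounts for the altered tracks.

The necessary controls follow from what happens in the dish. The pad lacks protein, which builds yeast appetite. It also holds about 0.58 M sucrose, which withdraws water, so larvae afterward drink roughly double the usual amount. Because both needs develop together, feeding and movement would rise together even with unrelated causes.

To distinguish those causes, one need must be relieved alone. After 90 minutes, transfer half the sugar-fed larvae to plain water for 15 minutes and leave half in place. Assay both alongside fed siblings, keeping rinses brief and equal so that washing does not rehydrate them.

For each readout, calculate two differences:

Total effect = sucrose mean − fed mean.

Remaining effect = water-restored mean − fed mean.

A remaining effect near zero, given a clear total effect, implicates water balance, because no protein was returned. This is the expected outcome for speed. Yeast intake needs its own calculation, and normal intake after complete food containing 20% sucrose ties that appetite to missing protein. Measure drinking too, remembering that these tests infer dehydration without measuring it directly.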